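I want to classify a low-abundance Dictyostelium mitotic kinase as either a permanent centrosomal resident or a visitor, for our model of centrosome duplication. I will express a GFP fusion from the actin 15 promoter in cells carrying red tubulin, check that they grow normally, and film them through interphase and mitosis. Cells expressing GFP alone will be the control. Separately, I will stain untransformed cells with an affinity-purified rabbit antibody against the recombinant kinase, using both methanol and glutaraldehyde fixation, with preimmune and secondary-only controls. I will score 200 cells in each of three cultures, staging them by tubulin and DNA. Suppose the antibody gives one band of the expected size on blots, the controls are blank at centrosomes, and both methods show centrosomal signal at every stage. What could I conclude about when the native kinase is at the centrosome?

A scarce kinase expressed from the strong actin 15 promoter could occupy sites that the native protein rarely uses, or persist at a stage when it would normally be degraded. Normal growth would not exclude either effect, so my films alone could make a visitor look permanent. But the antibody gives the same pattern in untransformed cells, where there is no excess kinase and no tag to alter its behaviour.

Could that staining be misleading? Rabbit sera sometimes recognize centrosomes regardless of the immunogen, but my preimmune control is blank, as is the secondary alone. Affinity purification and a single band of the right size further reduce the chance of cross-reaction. They do not remove it, however. Purification retains any antibody that binds the kinase, including one that also recognizes a similar epitope elsewhere, and a second protein of similar size could share the band. If that protein were built into the centrosome, I would see staining throughout the cycle, whatever the kinase did.

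Can the films vouch for the antibody? They could if I trusted their timing, but I turned to the antibody precisely because I did not. A distinctive shared pattern, such as arrival at the same moment, would be persuasive. An unchanging dot is what overexpression and cross-reaction could each produce separately, so agreement on it is too weak to exclude a brief native visit.

I would therefore conclude that the fusion can bind centrosomes, while leaving open when the native kinase is there. I will tag the endogenous gene under its own promoter, confirm that those cells divide normally, and film them from interphase through mitosis. If the signal is dim, I will use tandem mNeonGreen instead of raising expression. The classification will rest on those films, with any gap described as a period when the kinase is not detectable.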